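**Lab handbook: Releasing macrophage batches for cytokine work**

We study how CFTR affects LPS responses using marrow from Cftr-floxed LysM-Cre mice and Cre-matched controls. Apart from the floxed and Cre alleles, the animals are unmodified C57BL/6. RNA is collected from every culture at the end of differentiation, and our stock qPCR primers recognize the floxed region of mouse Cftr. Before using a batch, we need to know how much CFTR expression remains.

These mice carry no human CFTR transgene. Mouse primers miss CFTR in macrophages from gut-corrected FABP-hCFTR animals, which express the human gene, but here they cover the only source. Use the stock assay.

1. Treat RNA with DNase and include reactions without reverse transcriptase, because genomic DNA can mimic transcript.
2. Subtract the reference gene Ct from the Cftr Ct to correct for input, giving ΔCt.
3. Subtract the control ΔCt to obtain ΔΔCt, so that 2^(−ΔΔCt) estimates the fraction remaining.
4. Record that fraction before proceeding, because Cre deletion can be incomplete.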